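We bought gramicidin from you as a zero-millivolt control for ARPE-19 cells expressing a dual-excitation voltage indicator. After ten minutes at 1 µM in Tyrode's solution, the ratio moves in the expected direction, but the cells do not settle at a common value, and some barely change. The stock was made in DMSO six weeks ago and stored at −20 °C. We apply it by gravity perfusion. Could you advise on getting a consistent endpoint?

The likeliest problem is that too little gramicidin reaches the cells. It is very hydrophobic, so much of a 1 µM solution can be lost to the reservoir and tubing. I would work through the following in order.

1. Add it directly to the dish. Rinse away serum and albumin, stop the flow, and dilute the stock into warm Tyrode's with vigorous mixing immediately before use. Start at 2 µM final, rising to 5 µM if needed, with DMSO at about 0.1%. Image once a minute until the ratio plateaus, allowing up to 20 minutes. Six weeks at −20 °C should be fine, but replace the stock if it is cloudy or has been opened repeatedly, since DMSO absorbs water.

2. Remove the potassium gradient. In normal Tyrode's, the cells' own potassium conductance can hold them negative when few gramicidin channels have formed. Replace NaCl with KCl to give about 140 mM potassium, so the endpoint depends much less on dose.

3. Check what you are measuring. Indicator trapped inside a cell adds fluorescence without reporting membrane voltage, which shrinks the response and shifts the final ratio. If yours is GFP-based, inspect both channels, since internal puncta can be bright at 400 nm yet nearly invisible at 480 nm. Trace a thin membrane band on the 480 nm image, drop stretches touching puncta, and measure those same pixels in both channels. Subtract background at each wavelength and exclude very dim cells.

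To tell these apart in one dish, perfuse as usual, then add gramicidin directly, then switch to high potassium with gramicidin. Convergence at the second step points to delivery, and at the third to competing conductances. Remaining scatter is probably optical. Also look at where the weak responders started: ARPE-19 resting potentials vary, and a cell already near the final ratio may simply have been depolarized.

If the endpoint is still unreliable, voltage clamp a few cells at 0 mV using the same optical settings. Use a fresh coverslip for each run, clean the chamber with ethanol and replace the exposed tubing, because residual gramicidin can depolarize your next sample.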